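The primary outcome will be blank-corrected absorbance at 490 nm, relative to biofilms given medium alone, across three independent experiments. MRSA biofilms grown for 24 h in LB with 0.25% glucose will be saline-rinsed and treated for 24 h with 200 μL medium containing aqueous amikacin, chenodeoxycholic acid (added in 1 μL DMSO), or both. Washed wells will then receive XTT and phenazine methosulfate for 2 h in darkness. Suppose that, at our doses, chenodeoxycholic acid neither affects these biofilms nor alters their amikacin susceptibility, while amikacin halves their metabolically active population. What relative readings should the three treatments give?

Metabolically active cells reduce XTT to a soluble orange formazan, with phenazine methosulfate carrying the electrons. Within the assay's linear range, blank-corrected absorbance therefore follows the active population, and halving that population should roughly halve the signal.

The chenodeoxycholic acid wells contain DMSO, which the medium-only reference lacks. However, 1 μL in about 200 μL is 0.5%, well below the several percent generally needed to inhibit staphylococci, and is unlikely to shift an established biofilm's reading appreciably. Washing also removes the solvent and free drug before XTT is added.

With medium alone set to 100%, chenodeoxycholic acid alone should read about 100%, amikacin alone about 50%, and the combination about 50%. The three experiments will scatter around those values, and a combination matching amikacin alone will be read as no added effect of chenodeoxycholic acid at these doses.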